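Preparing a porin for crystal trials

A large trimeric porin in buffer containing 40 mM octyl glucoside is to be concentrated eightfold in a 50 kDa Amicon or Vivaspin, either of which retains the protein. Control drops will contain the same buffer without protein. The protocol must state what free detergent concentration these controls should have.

The usual assumption is that free detergent passes through with the buffer. It fails for some combinations of detergent, device and starting concentration, in ways the cutoff predicts poorly. Dilute protein-free dodecyl maltoside, for instance, roughly triples during a fivefold spin in a 50 kDa Amicon.

Octyl glucoside, however, forms small micelles that pass both 50 kDa devices almost completely, so the assumption is sound here. Bound detergent stays with the porin, while the free level barely changes. Use either device and prepare the controls with 40 mM octyl glucoside.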